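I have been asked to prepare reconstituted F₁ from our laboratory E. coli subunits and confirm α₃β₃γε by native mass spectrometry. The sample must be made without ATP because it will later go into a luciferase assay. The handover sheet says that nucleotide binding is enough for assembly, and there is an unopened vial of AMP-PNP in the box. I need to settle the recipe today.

Binding may be enough, but that doesn't make every ligand suitable. AMP-PNP can leave the complex at α₂β₂γε, nearly 30% underweight, since the third pair seems fussier than the others. I'll try ADP and ATPγS first, alongside ATP, AMP-PNP and a blank, keeping 2 mM nucleotide and MgCl₂ present through measurement. For each, I'll look specifically for M(γε) + 3[M(α) + M(β)], trusting an absence only if ATP gives that peak at identical settings. Reports differ between labs, so I need this check on our own protein before committing the batch.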